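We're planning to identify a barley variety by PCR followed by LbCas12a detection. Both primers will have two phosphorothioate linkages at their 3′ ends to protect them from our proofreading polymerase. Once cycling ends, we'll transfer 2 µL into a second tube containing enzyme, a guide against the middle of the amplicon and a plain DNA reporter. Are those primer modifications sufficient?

They are. Protection becomes an issue when a short strand has to outlast activated LbCas12a, which cuts even fully phosphorothioate or 2′-O-methyl strands. For that job you would choose locked nucleic acid throughout and, given the mixed results among labs, verify it against plain DNA with and without target.

Your primers finish their work in the first tube, before meeting LbCas12a, so it doesn't matter whether the leftovers survive. Their linkages only have to resist the polymerase's proofreading. Order them as designed, amplify, and transfer your 2 µL as planned.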